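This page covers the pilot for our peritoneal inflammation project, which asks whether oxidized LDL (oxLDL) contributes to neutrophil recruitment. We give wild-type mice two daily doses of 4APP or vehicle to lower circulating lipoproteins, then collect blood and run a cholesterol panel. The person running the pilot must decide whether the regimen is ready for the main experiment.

Total oxLDL is approximately LDL concentration times oxidation per unit. After 4APP, the first can halve while the second nearly doubles, so cholesterol can drop with exposure intact.

1. Add EDTA and antioxidants immediately, because samples oxidize.
2. Blot equal plasma volumes with the oxidized-phospholipid antibody E06, because exposure is an amount per volume.
3. Approve only a decrease exceeding assay and vehicle variability. Evidence is sparse, so test every regimen.
4. Failing that, pilot 4APP against vehicle in Nox2-deficient mice, because oxidation itself may need lowering.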